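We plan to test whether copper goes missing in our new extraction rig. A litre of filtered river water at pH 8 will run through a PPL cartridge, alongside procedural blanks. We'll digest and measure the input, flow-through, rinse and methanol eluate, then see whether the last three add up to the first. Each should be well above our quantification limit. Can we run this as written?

Stray copper from the tubing could mask a deficit, but your blanks will reveal that.

The cartridge does sort your target by how well it attaches, which gives low totals whenever the unattached portion goes uncounted. Cell migration assays suffer this way when cells cross a membrane, drop off and are thrown out with the well. In fresh water at pH 8, charged ligands slip through PPL, leaving about half the copper you would extract at pH 2.

That will happen in your rig too, but you're measuring the flow-through and rinse. Copper that slips past simply moves to another term of the same sum. Go ahead at natural pH, multiply each blank-corrected concentration by its volume, and compare the total with the input.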